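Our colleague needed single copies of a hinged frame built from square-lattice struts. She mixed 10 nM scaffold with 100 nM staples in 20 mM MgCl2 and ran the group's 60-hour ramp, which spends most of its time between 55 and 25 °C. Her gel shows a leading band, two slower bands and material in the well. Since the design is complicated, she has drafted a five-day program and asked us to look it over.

A quick approval would treat the slow bands as unfinished frames, when they may well be finished frames stuck together. Complexity and square-lattice packing do not imply slow or cold folding. Such designs can fold in 1–4 hours, sometimes largely above 60 °C, and continued warmth appears mainly to produce multimers. Five days could make her gel worse.

We recommend that she find out when the frame folds.

1. Load the same mixture into a temperature-controlled fluorometer. Set excitation and detection to about 350 nm, correcting any offset between the monochromators. Free staples scatter little, so the signal rises as the scaffold gains mass.
2. Denature at 65–67 °C and cool in 1 °C steps, recording for about 30 minutes at each. High readings at the start may be bubbles.
3. Mark the steps with large rises. A melting curve would put this window too high, and fast cooling would put it too low.
4. Give each marked step enough time to plateau, which means 10–30 minutes for fast steps and about an hour where the signal keeps climbing.
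5. Program 15 minutes at 67 °C, those steps, and a quick drop to 4 °C. Removing the long, warm tail is the change that matters most.

If no instrument is free and no window is known for this frame, she can try 67 °C for 15 minutes, 65 to 58 °C at 30 minutes per degree, and quick cooling. That takes about 4¼ hours but would miss a design that folds lower.

Scattering cannot tell monomers from aggregates, so she should run the old and new products on one gel and image the extracted leading band. Incomplete frames call for revisiting the window and dwells, while persistent multimers call for less warm time below the window. Support for this approach is qualitative and limited to a few designs, so we cannot promise a particular yield.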